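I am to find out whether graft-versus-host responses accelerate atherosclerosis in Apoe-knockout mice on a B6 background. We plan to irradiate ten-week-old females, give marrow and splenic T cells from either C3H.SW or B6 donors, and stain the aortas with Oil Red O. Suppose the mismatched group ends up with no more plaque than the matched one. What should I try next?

Before reaching for more T cells, I should list what separates these groups. To get a mismatch, I change donors, and so change every inherited trait of the graft. When transferred cells help build the thing being measured, those traits can add to the effect I want or cancel it.

My donors supply the plaque macrophages. If C3H.SW macrophages are poorer plaque builders, they could hide harm done by the T cells, and I would drop a correct hypothesis. In B6 Ldlr-knockout recipients, BALB/b grafts can give smaller plaques than B6 grafts even while their T cells worsen disease, probably because of donor background. Results differ between labs, though, and for my pairing this is only a suspicion.

So I'll make the main comparison C3H.SW marrow with T cells against C3H.SW marrow alone, which should provoke little graft-versus-host disease. Alongside, I'll run B6 marrow with and without B6 T cells, to check that any increase needs a mismatch. For each donor I'll subtract mean plaque area without T cells from that with them, then test the donor-by-T-cell interaction. If I'm right, the difference should be positive for C3H.SW and near zero for B6. Comparing the two marrow-only groups will tell me how far the donor alone shifts the baseline.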